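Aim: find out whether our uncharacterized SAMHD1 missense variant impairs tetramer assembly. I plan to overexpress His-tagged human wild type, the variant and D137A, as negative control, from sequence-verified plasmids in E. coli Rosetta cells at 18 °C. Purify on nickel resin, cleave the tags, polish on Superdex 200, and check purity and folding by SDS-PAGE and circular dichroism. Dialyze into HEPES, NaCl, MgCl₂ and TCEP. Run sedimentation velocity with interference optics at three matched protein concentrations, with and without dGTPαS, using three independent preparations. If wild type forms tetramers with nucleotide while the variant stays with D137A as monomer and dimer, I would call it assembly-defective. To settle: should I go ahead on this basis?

SAMHD1 assembly needs a guanine nucleotide in the first allosteric site, a deoxynucleoside triphosphate in the second, and magnesium. dGTPαS can fill both sites and your buffer supplies the metal, so leaving out GTP is not a problem. D137A disrupts guanine recognition at the first site, making it a suitable negative control. Bacterial protein will lack T592 phosphorylation, but tetramer formation does not require it.

Sedimentation velocity needs the complex to persist for hours, which deserves thought with an enzyme that consumes its own activator. The thio analogue is not necessarily inert, since turnover depends on the stereoisomer. However, nucleotides in the allosteric sites are buried, and assembled tetramers can outlast the free pool. More decisively, your interpretation requires wild type to form tetramers under the same conditions. Serious depletion would therefore most likely appear as a failed positive control rather than a false assembly defect.

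The nucleotide's ultraviolet absorbance could overwhelm an absorbance measurement, but interference optics avoid that. Any small refractive mismatch from free nucleotide sediments far more slowly than the protein and should not resemble a tetramer. Misfolding could also mimic a specific defect, but gel filtration, circular dichroism and the sedimentation profile should expose gross unfolding or aggregation. Cleaving the tags removes another source of altered association, and three matched concentrations help distinguish weakened assembly from its apparent absence.

I would go ahead as planned, and I am fairly confident that the risk of a misleading call is low. If wild type forms tetramers while the folded variant stays with D137A as monomer and dimer, it is reasonable to call the variant defective in nucleotide-dependent tetramer assembly under the conditions tested.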